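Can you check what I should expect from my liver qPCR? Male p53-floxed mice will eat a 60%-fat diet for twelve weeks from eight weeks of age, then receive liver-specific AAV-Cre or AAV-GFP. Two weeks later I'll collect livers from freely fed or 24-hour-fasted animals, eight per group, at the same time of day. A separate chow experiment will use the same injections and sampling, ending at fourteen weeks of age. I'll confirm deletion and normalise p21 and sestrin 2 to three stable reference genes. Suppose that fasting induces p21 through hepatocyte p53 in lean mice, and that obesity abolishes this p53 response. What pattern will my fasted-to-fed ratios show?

Your high-fat mice will be 22 weeks old at collection, against 14 weeks for chow. Both are young adults, well short of the age when senescence raises liver p21, and each ratio uses age-matched fed controls, so eight weeks is unlikely to alter the pattern.

On your assumptions, the p21 fasted-to-fed ratio should be clearly above one in chow GFP mice and fall towards one in chow Cre mice. Both high-fat groups should sit near one, with little effect of deletion, even if obesity raises baseline expression. Sestrin 2 should follow to the extent that its fasting induction also depends on p53. Test the fasting-by-deletion interaction within each diet.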